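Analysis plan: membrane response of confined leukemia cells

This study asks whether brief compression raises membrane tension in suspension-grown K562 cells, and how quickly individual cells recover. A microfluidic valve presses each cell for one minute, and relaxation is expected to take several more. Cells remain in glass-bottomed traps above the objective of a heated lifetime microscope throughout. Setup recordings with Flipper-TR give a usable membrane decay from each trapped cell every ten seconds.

A hasty result that averaged all frames after release would blend the peak with the recovery and understate the response. Lifetimes will therefore be analyzed against time for each cell.

A more serious loss occurs when cells leave a device and relax before they can be imaged. The remedy then is to stain them alive and fix them in paraformaldehyde while still perturbed, alongside an identically fixed osmotic control, because lifetime differences can persist. Here the cells stay above the objective and are sampled much faster than they recover. Ordinary live imaging is appropriate, and it provides the individual histories that fixation could not.

1. Cells will be labeled with 1 µM probe for 40 minutes at 37 °C and loaded into the traps. Temperature and acquisition settings will be held constant.
2. Each cell will be recorded at its equator for two minutes before compression, throughout the press, and for ten minutes afterwards. Recording will be extended if recovery is incomplete.
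3. Trapped cells that are never pressed will be recorded on the same schedule to reveal drift or effects of illumination.
4. Separate cells will be switched from full-strength to half-strength PBS during imaging. Their lifetime should rise as they swell. If it does not, the assay will be corrected before any negative finding is interpreted.
5. Plasma membrane decays will be fitted to I(t) = A1·exp(−t/τ1) + A2·exp(−t/τ2). The component with the larger photon share, ordinarily the longer, will be retained, and maps will be reviewed for local changes.
6. The outcomes will be each cell's peak change from its own baseline and its time to recover halfway. These will be summarized within each independent culture, and successive frames will not be counted as replicates.

Because the probe also responds to lipid composition, a reversible increase will be reported as consistent with a temporary rise in tension.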